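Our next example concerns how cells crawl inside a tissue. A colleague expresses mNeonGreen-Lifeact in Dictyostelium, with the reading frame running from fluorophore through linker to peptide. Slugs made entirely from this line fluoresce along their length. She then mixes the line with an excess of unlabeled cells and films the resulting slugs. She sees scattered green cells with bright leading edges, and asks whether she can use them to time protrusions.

Now, when should a scattering of green cells worry you? It should when mNeonGreen has its own C-terminus exposed, either at the end of a fusion or unfused. Such constructs can look excellent in feeding amoebae and go mostly dark by the slug stage, leaving a few bright cells that pass for deliberate sparse labeling. You would then move mNeonGreen to the front, or substitute Achilles if the tag had to stay last or alone. Not every laboratory sees this fading, so check by looking at undiluted slugs.

But read her construct again. The fluorophore comes first, and its C-terminus is joined to the linker and Lifeact. The exposed end is absent, and her undiluted slugs are green throughout. The labeled cells are scattered because she diluted them.

So she goes ahead with the ordinary analysis. She picks well-separated cells, subtracts background, and marks the frames where each protrusion starts and stops advancing. Multiplying the frame difference by the imaging interval gives the duration. She summarizes by cell and then by slug, using the movies she already has.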